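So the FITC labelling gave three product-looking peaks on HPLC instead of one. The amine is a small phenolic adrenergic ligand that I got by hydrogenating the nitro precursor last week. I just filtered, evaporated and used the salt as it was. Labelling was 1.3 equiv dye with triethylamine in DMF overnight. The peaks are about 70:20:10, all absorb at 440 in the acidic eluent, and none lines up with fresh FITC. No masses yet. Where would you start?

I'd start with LC-MS of both the reaction mixture and the amine salt. My best bet is that the 70% peak is your thiourea, at the free amine's mass plus 389, and that the crude amine contributed at least one of the others.

If you hydrogenated in HCl, look for a conjugate 34 higher with a 3:1 chlorine pattern. Ring chlorination can accompany nitro reduction, and the chlorinated amine gets labelled too. If you find it, reduce with acetic acid in place of HCl and make the salt afterwards.

Next come dye byproducts, which fresh FITC won't show. Aminofluorescein gives MH+ 348, and its thiourea with FITC gives 737. An overnight blank of dye and triethylamine in DMF identifies these without a mass spectrometer. Fresh, amine-free DMF and a shorter reaction reduce them.

If your ligand also has a free aliphatic amine, that becomes the leading concern, since it outcompetes the aniline and even the main peak could be the wrong isomer. Look for identical masses or double labelling at plus 778, and protect that amine if necessary. Check that your FITC is a single isomer, too.

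For the repeat, purify the amine, use 1.0 equivalent of dye with just enough base to neutralize the salt, and follow it by HPLC under nitrogen in the dark. Collect all three current peaks and lyophilize promptly, because fluorescein thioureas can degrade in acidic fractions.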